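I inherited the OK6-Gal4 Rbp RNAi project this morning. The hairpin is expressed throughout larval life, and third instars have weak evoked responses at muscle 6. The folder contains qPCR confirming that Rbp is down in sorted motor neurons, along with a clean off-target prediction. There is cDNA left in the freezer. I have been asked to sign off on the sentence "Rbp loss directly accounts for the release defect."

What else could produce these recordings? Losing Unc-13 certainly could, and nothing in the folder measures it. An off-target search only finds sequence matches, so it cannot reveal genes that decline because Rbp has declined. Prolonged Rbp RNAi can remove about half of unc-13 mRNA and deplete its protein almost as much as targeting unc-13 itself.

So I will thaw the cDNA and run unc-13, cac and Rim beside Rbp, against controls sharing the driver, transgenes and landing site. For each gene I need E^(control Ct − knockdown Ct), where E is amplification per cycle, divided by the geometric mean of that value for two stable references. I will only write "preserved" where the confidence interval rules out a meaningful drop.

If unc-13 is down, I will sum Unc-13A staining within individual Brp puncta and rewrite the sentence to describe a combined perturbation. A non-overlapping hairpin would test whether the coupling is biological. How much of the defect comes from Unc-13 is unsettled, and I would need to restore it to find out. I cannot sign yet.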